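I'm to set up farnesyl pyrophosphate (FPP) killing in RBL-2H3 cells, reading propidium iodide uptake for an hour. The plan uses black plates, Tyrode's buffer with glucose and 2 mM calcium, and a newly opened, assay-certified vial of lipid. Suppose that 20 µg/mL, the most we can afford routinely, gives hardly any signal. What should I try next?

Degraded stock would be everyone's first guess, but a fresh, certified vial makes that unlikely. I'm more interested in the fact that two things the response needs meet in solution before one of them has reached the cells. If such partners form an insoluble salt, part of the dose drops out on the way.

FPP killing needs extracellular calcium, yet FPP can precipitate in calcium-containing buffer. My cells would probably see less than I added, and I might abandon a responsive line as resistant.

So I'll give the lipid first and the calcium last. P815 cells respond to 9–12 µg/mL that way in saline, whereas they need 30–60 in Tyrode's. Those buffers differ in other respects and my line is different, so I'll include calcium-first saline wells and look for precipitate. If order matters, those wells should need more lipid. For the rest, I'll wash twice in calcium-free PBS, move the cells into 0.9% NaCl with dye, and titrate FPP from 6 to 30 µg/mL. After 10 minutes I'll add CaCl₂ to 2 mM and start reading.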